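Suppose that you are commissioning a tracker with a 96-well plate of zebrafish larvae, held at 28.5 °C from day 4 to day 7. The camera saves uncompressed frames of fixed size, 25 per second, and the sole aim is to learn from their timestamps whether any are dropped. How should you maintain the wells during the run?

Model answer: Small volumes will stand in the warm for days, as they do in a sleep experiment. Open wells lose water but keep their salts, so the medium concentrates until each refill abruptly dilutes it. This may be why larvae in refilled plates reportedly behave less robustly, and sleep recordings are better sealed with optical film, with bubbled wells excluded.

To mislead us, however, a change in the larvae must reach the measurement. Here the camera writes the same amount of data whether they swim or lie still. Their activity may well fade, but that cannot create or hide a gap in the timestamps.

Ordinary care will therefore do. Leave the wells open, replace evaporated water daily while the camera runs, and check that successive frames are 40 milliseconds apart.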